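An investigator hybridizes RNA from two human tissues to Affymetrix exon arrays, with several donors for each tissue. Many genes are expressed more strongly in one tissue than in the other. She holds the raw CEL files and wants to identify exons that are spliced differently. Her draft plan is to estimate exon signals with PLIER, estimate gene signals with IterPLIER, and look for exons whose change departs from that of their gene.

**Question 1. What would her plan report for a gene that changes expression but not splicing?**

It would tend to report splicing anyway. The splicing index is SI = ΔE − ΔG, the between-tissue log2 difference for the exon minus that for the gene. Expression cancels only if both estimates respond equally. IterPLIER usually responds more, probably because it favors bright probesets. An up-regulated gene therefore gets negative indices, read as skipping, and a down-regulated gene gets positive ones, read as inclusion. The error is systematic, so neither expression filters nor smaller p-values remove it.

**Question 2. How should she process the arrays?**

The essential change is to use RMA at both levels. She should run `apt-probeset-summarize -a rma` once with core probesets supplied through `-s`, and once with core meta-probesets through `-m`. Both outputs are log2 and need no offset.

Adding `-a dabg` and antigenomic background probes to the exon run gives detection p-values. An exon is present in a tissue when p < 0.05 in at least half its samples. She keeps uniquely hybridizing exons present in either tissue, from genes with at least half their exons present in each, and may discard genes below median expression. Finally, she calculates exon minus gene signal for each sample and tests it between tissues.

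**Question 3. How can she tell whether to trust the outcome?**

She should plot SI against ΔG. The correlation should be close to zero, and a clearly negative one warns that expression is leaking into the index. She should also tally skipped and included calls separately for up-regulated and down-regulated genes. Splits between roughly 30:70 and 70:30 are ordinary, but one near 90:10 that reverses with gene direction suggests an artifact.

Passing these checks does not validate individual exons. RMA has not been shown to identify single events more accurately, so her candidates still need RT-PCR.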